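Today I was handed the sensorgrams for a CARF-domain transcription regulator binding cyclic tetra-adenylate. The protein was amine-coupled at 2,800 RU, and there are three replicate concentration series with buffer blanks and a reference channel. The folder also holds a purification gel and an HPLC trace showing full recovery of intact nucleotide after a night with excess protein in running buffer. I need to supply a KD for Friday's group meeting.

Does the heavy loading worry me? It would if neighbouring subunits assembled on the ligand and cut it, because departing products would pass for dissociation and make binding look weak. That would call for sparser surfaces and a non-cleavable analogue. But this nucleotide survives overnight with the protein, so there is no turnover to inflate the off-rate. I will subtract the reference and blanks, fit the ordinary 1:1 model, and make my routine residual and mass transport checks. Then I will report KD = koff/kon with the spread across replicates.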